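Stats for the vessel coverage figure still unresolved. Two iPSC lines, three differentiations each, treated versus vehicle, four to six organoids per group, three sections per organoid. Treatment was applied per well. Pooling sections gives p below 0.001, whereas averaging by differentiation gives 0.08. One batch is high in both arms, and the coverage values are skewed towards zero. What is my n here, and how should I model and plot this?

Your n for a claim that the effect reproduces is six differentiations, from two lines. The well is the unit of treatment, and organoids and sections are subsamples, so the pooled p below 0.001 is pseudoreplication.

Average sections within organoids, organoids within wells, and wells within each arm of each differentiation. Then run a paired t-test on the six pairs. Check whether your 0.08 was paired, because pairing removes the high batch's baseline. Keep that batch in. For the skew, I'd logit-transform organoid coverage before averaging further, or use logs if values are all low. Choose this before looking at the p-value.

If there are true zeros or very uneven numbers, consider a mixed model with treatment and line fixed, and random effects for differentiation, treatment within differentiation, well where replicated, and organoid. A beta model suits proportions, but needs a zero component for exact zeros. Two lines cannot establish generality across lines.

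Plot organoids as faint points, with the six pairs of means overlaid and joined, coloured by differentiation and shaped by line. Report the effect size and 95% confidence interval. If it remains near 0.08, call it uncertain and plan a fixed number of further differentiations, which will help much more than extra sections.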